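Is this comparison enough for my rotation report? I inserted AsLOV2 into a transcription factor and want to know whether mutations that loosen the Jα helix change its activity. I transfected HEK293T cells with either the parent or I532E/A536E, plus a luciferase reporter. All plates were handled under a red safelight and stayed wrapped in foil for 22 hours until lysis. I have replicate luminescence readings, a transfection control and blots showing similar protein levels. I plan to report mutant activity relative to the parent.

Your plates stayed in foil, which means neither protein received activating light while the reporter accumulated. Your planned comparison is therefore appropriate.

The concern with I532E/A536E arises when people illuminate it for hours and assume that its output cannot change. Like C450V, it can then retain a response of tenfold or more in a strong switch. You have no illuminated samples, and you are asking only what the substitutions do to activity, so residual photoswitching cannot account for a difference.

Subtract the blank from each reading and normalize to your transfection control. Divide the mutant value by the parent value within each independent transfection, then report the average ratio with its uncertainty. Include the blots, since they argue against protein abundance as the explanation. Describe the result as the effect of helix-destabilizing substitutions in darkness, without equating it to the fully lit state. You do not need another mutant.

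Labs differ on how well such variants hold their state under light, so check lit against dark cultures if you later add illumination.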